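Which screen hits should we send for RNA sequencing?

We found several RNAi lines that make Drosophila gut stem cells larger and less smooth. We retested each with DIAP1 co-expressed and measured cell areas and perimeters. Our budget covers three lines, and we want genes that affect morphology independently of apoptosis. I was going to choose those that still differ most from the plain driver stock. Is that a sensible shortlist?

Best answer: That could spend your budget on DIAP1's own effects. It can enlarge gut stem cells unaided, and large cells are less smooth in any background, so even fully rescued hits may look abnormal.

Run DIAP1-only flies alongside your candidates. Rank size effects by enlargement beyond that control, treating ties with it as unresolved. Rank shape effects by form factor (4π × area/perimeter²) among cells of comparable area, summarized per gut. Favor lines that exceed DIAP1 alone in size, or whose size-matched deformation exceeds it and is undiminished by adding DIAP1.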